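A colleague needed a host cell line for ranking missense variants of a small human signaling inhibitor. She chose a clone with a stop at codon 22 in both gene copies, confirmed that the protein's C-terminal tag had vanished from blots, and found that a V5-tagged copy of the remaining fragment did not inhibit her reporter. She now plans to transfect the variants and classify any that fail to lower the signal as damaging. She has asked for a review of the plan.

The ranking depends on the host lacking inhibitor activity, which has not been shown. The clone can still make a 21-residue peptide that the blot would miss. V5 is large relative to that peptide and could itself explain the inactive fusion. If the native peptide already holds the reporter down, functional variants may add little inhibition and be wrongly called damaging.

Before screening, she should make a comparator that produces nothing from this gene, including products of internal starts. Deleting the coding region will serve if overlapping genes are spared. She should then measure wild type, her clone with its unfused peptide, the comparator and an empty control side by side.

With normalized readings, (comparator − clone)/(comparator − wild type) gives the activity remaining. A result close to zero supports using her clone. Substantial activity means she should screen in the comparator, after confirming that the normal gene restores inhibition there. Trying another tag would not settle this. There is too little evidence to say how likely residual activity is, but every classification depends on the answer.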